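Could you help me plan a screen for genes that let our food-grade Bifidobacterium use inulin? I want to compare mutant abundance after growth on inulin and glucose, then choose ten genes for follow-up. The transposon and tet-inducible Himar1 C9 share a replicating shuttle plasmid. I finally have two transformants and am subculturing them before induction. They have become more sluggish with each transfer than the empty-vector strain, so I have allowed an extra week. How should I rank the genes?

Rebuild the donor before planning the ranking, because a gene with no starting insertions cannot show depletion on inulin. The decline suggests that C9 is acting before induction, damaging plasmids or essential genes. Another week would compound those losses. C9 is a sensible first choice for brief expansion on a temperature-sensitive vector, but you need an enzyme your strain can keep.

1. Restore glutamine 131, leaving E137K, and add a theophylline riboswitch to the tet control. This arrangement is stable and productive in Chlamydia, although it needs checking in your host.

2. Passage it under selection for your entire schedule alongside empty-vector, transposon-only and transposase-only controls. If only the full construct declines, try Q131R alone, wild type or weaker translation.

3. Test the inducers singly and together, then induce more cells to offset the lower activity.

4. Sequence induced and uninduced samples, counting unique chromosomal junctions. Combine independent inductions until the count levels off at adequate depth.

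Then run replicate sugar comparisons, and favour genes with several independent insertions depleted specifically on inulin.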